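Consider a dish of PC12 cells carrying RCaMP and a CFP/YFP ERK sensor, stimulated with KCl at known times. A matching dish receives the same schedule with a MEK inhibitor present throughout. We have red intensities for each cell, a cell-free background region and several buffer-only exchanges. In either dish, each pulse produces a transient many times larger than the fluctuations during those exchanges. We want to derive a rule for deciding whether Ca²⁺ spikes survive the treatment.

Begin with binding. At Ca²⁺ concentration C, the occupied fraction of indicator is approximately θ = Cⁿ/(Kdⁿ + Cⁿ), where Kd is the half-saturating concentration and n is the Hill coefficient.

Measured intensity is I = B + A(1 + rθ), plus noise. Here B is background, A is the cell's Ca²⁺-free brightness and r is the fractional brightening at saturation. Subtracting B and normalizing to baseline cancels A:

ΔF/F₀ = r(θ − θ₀)/(1 + rθ₀), where θ₀ is resting occupancy.

If a drug keeps peak C far below Kd, which is near 1 μM for early RCaMPs, this change can disappear into noise. A flat trace would then require checking with a high-affinity indicator in parallel cells. In these dishes, however, every transient stands well clear of the fluctuations, including under the inhibitor. RCaMP alone therefore suffices.

The ordinary rule follows. Calculate ΔF/F₀ for each cell, and count rises that coincide with KCl, exceed buffer-only excursions and reverse afterward. By that rule the spikes survive, although their presence does not establish that their amplitudes are equal.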